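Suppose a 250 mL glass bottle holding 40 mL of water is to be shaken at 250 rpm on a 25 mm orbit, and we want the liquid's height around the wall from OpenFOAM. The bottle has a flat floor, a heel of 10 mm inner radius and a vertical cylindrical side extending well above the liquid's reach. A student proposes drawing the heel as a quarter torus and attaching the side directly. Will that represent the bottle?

Simulated liquid heights can be sensitive to a sudden change in wall slope. In OpenFOAM, for a 250 mL conical flask with this fill and shaking, a kink between heel and cone lowers crest and tail by up to about 15 mm.

An arc starting horizontally meets a side leaning inward by α smoothly once it has turned through 90° + α. For heel radius r, the join then lies at height r(1 + sin α).

This bottle's side is vertical, so α = 0, giving a 90° arc ending 10 mm up. The quarter torus is already tangent. Build it as proposed.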